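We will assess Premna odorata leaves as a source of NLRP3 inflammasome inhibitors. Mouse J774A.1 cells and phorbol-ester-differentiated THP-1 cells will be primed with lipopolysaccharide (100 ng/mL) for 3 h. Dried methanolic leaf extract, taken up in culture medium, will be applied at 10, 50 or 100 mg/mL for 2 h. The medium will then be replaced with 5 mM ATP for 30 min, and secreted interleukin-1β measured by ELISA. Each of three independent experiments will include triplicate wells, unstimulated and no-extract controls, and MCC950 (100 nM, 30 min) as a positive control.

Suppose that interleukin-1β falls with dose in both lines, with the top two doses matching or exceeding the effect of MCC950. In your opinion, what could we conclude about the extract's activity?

The priming and ATP assay suits defined compounds at nanomolar to micromolar concentrations, such as MCC950. Reading lower interleukin-1β as inhibition assumes that the treatment leaves the medium essentially unchanged and the cells alive, attached and stocked with pro-interleukin-1β.

A crude extract at 10 to 100 mg/mL is unlikely to meet those conditions. This is 1 to 10% plant solids by weight per volume, roughly a hundred to a thousand times the usual screening concentrations. If the dissolved constituents average roughly 300 g/mol, the top dose could add up to about 300 mOsm, doubling the medium's osmolarity. Methanolic leaf extracts also contain phenolics and membrane-active lipophilic compounds. A constituent making up just 1% would reach roughly 0.3 to 3 mM, ample for many such compounds to damage membranes or precipitate proteins within two hours. Matching MCC950 through toxicity would require most cells to be disabled, which is entirely plausible at the top two doses.

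The medium change would conceal this damage. Detached cells and any cytokine leaked during treatment are discarded, leaving fewer competent cells to answer ATP. The result would be a dose-dependent fall in both lines. Washing out limits direct interference with the ELISA, but none of the listed controls tests whether extract-treated cells survive. Even lactate dehydrogenase in the final supernatant could look reassuringly low, because the enzyme would already have been discarded.

The result would therefore show only that the extract lowers interleukin-1β release, most probably through cytotoxicity or osmotic stress, and would not establish NLRP3 inhibition. The units should be checked and the experiment repeated at roughly 1 to 200 µg/mL, with attached live cells counted by dye exclusion before ATP, since plant reductants can distort tetrazolium assays. A specific claim would need reduced caspase-1 cleavage or ASC speck formation at non-toxic doses, with pro-interleukin-1β preserved and NLRC4 or AIM2 responses spared.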